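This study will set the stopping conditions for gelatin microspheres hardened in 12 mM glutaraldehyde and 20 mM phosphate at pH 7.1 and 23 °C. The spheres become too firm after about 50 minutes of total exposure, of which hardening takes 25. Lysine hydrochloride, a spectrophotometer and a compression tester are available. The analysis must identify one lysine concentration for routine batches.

We will select the concentration giving the highest apparent conversion at 25 minutes, the time left after hardening. The largest dose cannot be presumed fastest, because its accompanying salt may slow the reaction without lowering the eventual yield.

Replicate sphere-free solutions will contain 20, 50, 100, 150 or 200 mM pH-adjusted lysine hydrochloride under production conditions, with pH monitored. Baseline-corrected absorbance at 437 nm will be collected at five-minute intervals through 30 minutes, and at one and 24 hours. Conversion will be X(t) = A(t)/A∞, where A∞ is the plateau common to the upper doses. Early and final conversion will be reported separately.

A control combining 50 mM lysine hydrochloride with 150 mM NaCl will indicate a salt contribution if it shifts toward the 200 mM curve. Ties will go to the lower dose.

We tentatively expect an optimum near 50 mM, but evidence is sparse and diffusion may matter. Quenched, washed spheres must hold constant stiffness. A direct aldehyde assay will overrule color if they disagree.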